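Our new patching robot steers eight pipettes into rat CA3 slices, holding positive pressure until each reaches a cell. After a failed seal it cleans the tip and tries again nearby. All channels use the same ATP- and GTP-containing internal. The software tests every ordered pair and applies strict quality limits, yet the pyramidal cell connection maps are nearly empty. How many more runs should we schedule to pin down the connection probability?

Spend the next runs comparing solutions, because repeating the present protocol could give you a precise but biased answer. A robot spills internal solution just as a person does, and eight pipettes with retries offer many opportunities. The ATP and GTP may suppress excitatory transmission before your quality checks start, making rat CA3 look several times less connected than it is.

Alternate slices between your current internal and an ATP/GTP-free version, loading all eight channels alike. Match age, temperature, subregion and spacing. In both conditions, lower the approach pressure and cap the retries. Track response amplitude for rundown without nucleotides.

Collect roughly 500 directions per condition to distinguish 1% from 4%. A full run gives 56, but these share cells and tissue, so spread the work over several animals. Calculate connections per tested direction and the ratio between conditions, with intervals clustered by animal. A clear rise without nucleotides indicates masking.

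The mechanism is unproven and the effect's size uncertain, so apply no fixed correction. For now, label the maps as detection rates under the stated solution.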